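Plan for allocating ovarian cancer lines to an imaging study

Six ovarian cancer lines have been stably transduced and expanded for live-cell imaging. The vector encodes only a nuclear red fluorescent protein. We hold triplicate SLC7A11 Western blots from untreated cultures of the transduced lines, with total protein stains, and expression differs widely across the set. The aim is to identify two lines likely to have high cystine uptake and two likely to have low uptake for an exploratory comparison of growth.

Allocation will be based on band intensity. A blot tends to overstate uptake when SLC7A11 itself is supplied by a construct, probably because the extra protein must compete for SLC3A2 to reach the cell surface. Our vector carries only a fluorescent marker. All the SLC7A11 detected is therefore endogenous, and its abundance should broadly follow transport, so no uptake calibration is required for this selection.

1. We will quantify unsaturated images, calculating each score as (SLC7A11 signal minus local background) / (lane total protein).
2. Scores will be scaled to the mean of their own blot and averaged over the three replicates.
3. The top two lines will form the predicted high-uptake group, and the bottom two will form the predicted low-uptake group.
4. Where candidates differ by less than the variation between replicates, we will take the one with more uniform nuclear labelling.

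The report will present these groups as broad categories inferred from expression, without converting scores into transport rates. Imaging will begin once the four lines have been assigned.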